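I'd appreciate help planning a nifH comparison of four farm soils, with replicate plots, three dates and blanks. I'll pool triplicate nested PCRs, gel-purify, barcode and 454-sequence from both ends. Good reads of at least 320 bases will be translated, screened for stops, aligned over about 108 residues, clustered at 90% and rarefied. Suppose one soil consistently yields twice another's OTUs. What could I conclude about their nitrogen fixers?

You could conclude that this soil has a richer detectable community of potential nitrogen fixers, with about twice as many NifH types at 90% protein identity for the same sequencing effort. Agreement across replicate plots and three dates, with clean blanks, would make that a persistent difference between the soils.

Reading from both ends could matter if forward and reverse reads covered different parts of the gene, which might resolve different numbers of types. However, the usual nested nifH product is only about 360 bases long, and you keep reads of at least 320. Both directions therefore cover nearly the same stretch, and you compare them over one alignment of about 108 residues. Stop screening removes many 454 frameshifts, 90% clustering absorbs scattered errors, and all soils receive the same treatment. Direction has no plausible way to double one soil's count, so analyse the reads together.

Report the ratio with its variation among plots and the rarefaction depth. It describes the variety of nifH carriers, whose numbers and fixation rates are separate measurements.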